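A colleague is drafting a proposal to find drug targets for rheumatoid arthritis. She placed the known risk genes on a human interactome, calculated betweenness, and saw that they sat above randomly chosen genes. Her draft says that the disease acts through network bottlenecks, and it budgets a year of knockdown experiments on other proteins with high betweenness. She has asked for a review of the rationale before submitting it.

Most people would first shore this up with degree-matched controls or a systematically screened interactome. Neither addresses the main alternative explanation. Arthritis genes concentrate in immune signalling, and signalling proteins may bridge network modules whether or not they affect disease.

She needs controls that do the same jobs. Label network genes with several dozen broad Gene Ontology processes, including ancestors and omitting electronic and interaction-derived evidence. From annotated genes unlinked to arthritis or related diseases, draw a set as large as her annotated list. For each process, square the difference between the two gene counts, then add the squares. Try random one-for-one replacements, retaining only those that lower the total, until it levels off. This balances all of a gene's overlapping labels together. Generate 1,000 sets independently, checking that they fit well and remain varied.

At each betweenness quartile, the fraction of sets at least as extreme as her list estimates p. She should show the unmatched result too. If the excess persists, it goes beyond annotated function, although causation remains unproven. If it vanishes, it gives little reason to choose targets by betweenness.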